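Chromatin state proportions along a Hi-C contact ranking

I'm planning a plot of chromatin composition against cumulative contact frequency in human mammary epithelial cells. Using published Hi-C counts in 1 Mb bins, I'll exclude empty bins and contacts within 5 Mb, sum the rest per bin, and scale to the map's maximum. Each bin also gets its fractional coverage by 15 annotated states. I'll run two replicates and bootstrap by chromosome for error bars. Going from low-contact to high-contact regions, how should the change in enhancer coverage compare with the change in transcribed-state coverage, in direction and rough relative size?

A 1 Mb bin is far larger than an enhancer, which spans about a kilobase, or a typical transcribed stretch of tens of kilobases. For that averaging to mislead you, the features would have to be spread so evenly that bins barely differed, or you would have to be making claims about individual elements. Neither applies. Genes and enhancers cluster in active domains on the megabase scale, and fractional coverage counts small features faithfully. Finer bins would change the scatter and steepness, but are unlikely to reverse the regional trend.

Enhancer and transcribed-state coverage should both rise from low-contact to high-contact regions, at the expense of the heterochromatic or quiescent state. Active, gene-rich regions tend to make more interchromosomal contacts and to yield more reads in unbalanced Hi-C counts, and both types of state are concentrated there.

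Their proportional increases should be broadly similar, at a rough guess twofold to a few-fold across the ranking, and I would not confidently pick either for the larger fold change. In percentage points, the transcribed states should gain more, perhaps two to three times as much, because together they cover roughly 15–25% of the genome against about 5–10% for enhancers.

Scaling to the maximum leaves the ranking unchanged. On a stacked plot, expect the two bands to widen together, with the transcribed band remaining the thicker one.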